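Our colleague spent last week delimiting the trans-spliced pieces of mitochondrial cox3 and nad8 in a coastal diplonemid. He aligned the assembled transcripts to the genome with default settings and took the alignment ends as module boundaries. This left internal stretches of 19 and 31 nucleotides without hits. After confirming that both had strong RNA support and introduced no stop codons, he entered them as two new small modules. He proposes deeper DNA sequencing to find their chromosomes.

The two entries are premature, and more sequencing may be unnecessary. An alignment can end where a cluster of A-to-I and C-to-U edits begins, well short of the true module boundary. Such an edited end would pass both of his checks.

He should first retrieve about 50 genomic bases past each upstream match and ahead of each downstream match, oriented like the RNA. After rewriting G as A and T as C in genome and transcript alike, he should extend from both sides without gaps. In the original letters, all differences must run from genomic A to cDNA G or genomic C to cDNA T. Extensions of only a few bases mean little, and leftover junctional Ts may be appended uridines.

Wherever the flanks fit, he should withdraw the new module, lengthen the existing ones and record the edits, using DNA reads to exclude variants and precursor reads to confirm the connection. The two gaps may have different answers. Any stretch that also escapes a tolerant search of all contigs and raw reads should stay unassigned, and further sequencing would then be reasonable.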